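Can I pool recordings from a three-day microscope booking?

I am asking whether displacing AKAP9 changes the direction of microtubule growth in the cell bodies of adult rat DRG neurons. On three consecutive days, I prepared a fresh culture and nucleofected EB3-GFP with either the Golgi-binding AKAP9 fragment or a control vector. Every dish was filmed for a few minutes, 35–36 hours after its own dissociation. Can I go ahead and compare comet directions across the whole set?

Best answer: A quick reading would mistake this for three days of fragment expression and wrongly send you back to repeat it. Expression for that long is a real problem. Viability declines, and in long axon initiation movies the dying neurons look like a regeneration defect. Those experiments call for CRISPR knockout with a fluorescent marker.

What counts is the age of each culture, and yours were all about 36 hours old. Short EB3 recordings at that point are an appropriate use of the fragment, however long you had the microscope.

Go ahead with the ordinary analysis. Code the movies, apply the same cell health criteria to both conditions, and track comets with identical settings. Measure each track's angle against a consistent reference, such as the line outward from the cell centre. Summarise by neuron and then by preparation, comparing fragment with control within each preparation so that individual comets do not become your replicates. Describe the result as microtubule behaviour at 36 hours, since the movies cannot show later regrowth.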